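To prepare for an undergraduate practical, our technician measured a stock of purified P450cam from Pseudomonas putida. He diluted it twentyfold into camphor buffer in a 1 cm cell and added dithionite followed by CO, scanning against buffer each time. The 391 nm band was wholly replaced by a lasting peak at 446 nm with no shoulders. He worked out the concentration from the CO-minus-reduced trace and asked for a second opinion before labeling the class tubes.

Most people would start by applying 91 mM⁻¹ cm⁻¹ to the CO difference spectrum, as he did, and here that is correct. He should take the difference peak near 450 nm, subtract the value at 490 nm, divide by 0.091 and multiply by twenty to express the stock in µM.

The calculation becomes misleading when a P450 resists reduction. CYP11B1 is such an enzyme: part of it remains ferric after dithionite, however much substrate is present, and that part never binds CO. The concentration then comes out too small and every turnover number too large. In that case, one uses 5 mM Cymal-5 in place of substrate or quantifies the substrate-saturated protein without reducing it.

The deciding observation here is that the 391 nm band was wholly replaced in scans against buffer. Unreduced camphor-bound enzyme would have remained visible there. The new peak also persisted without a shoulder at 420 nm, so decay is no concern. He can label the tubes with the value he has.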